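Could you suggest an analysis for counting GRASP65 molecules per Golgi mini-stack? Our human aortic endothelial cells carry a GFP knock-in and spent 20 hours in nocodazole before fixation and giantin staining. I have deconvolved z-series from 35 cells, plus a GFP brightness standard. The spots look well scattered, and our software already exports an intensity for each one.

Give every spot a stack count from its length: n = max(1, round(L/l)), where L is the long axis and l is about 0.6 μm. Even with good scattering, perhaps half the spots can be two joined mini-stacks, which would put a simple average about 50% too high.

Take the lengths from giantin masks, keeping touching pairs together, and refine l by electron microscopy if you can. Review bent spots and any with n above two. Convert background-subtracted GFP signal to molecules, then divide each cell's summed molecules by its summed n for those same spots. State what fraction scored as dimers.

Next, see whether single-stack spots alone give a similar answer. Dimers should have about double their signal, and the classes should be reported separately if they do not. Flag short spots of double brightness as possible upright pairs, and rerun with different thresholds and values of l.

Not every lab finds the same pairing, so examine a few of your cells at higher resolution before trusting the assignments.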